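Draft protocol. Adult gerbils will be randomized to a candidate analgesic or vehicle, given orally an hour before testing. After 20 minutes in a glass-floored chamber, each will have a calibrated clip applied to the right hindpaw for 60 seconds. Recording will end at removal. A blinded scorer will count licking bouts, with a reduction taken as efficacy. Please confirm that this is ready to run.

Comments. Success is defined here as less of one behavior in a set interval. A behavior can also diminish because a more intense one fills the interval, so worsening and improvement may earn the same score.

Mice with heightened pain can lick a clipped paw less, probably because they spend longer shaking it. Whether gerbils do so needs checking, but if they do, a compound that aggravates pain could pass as effective. Please revise as follows.

1. Film a baseline after dosing, and continue for five minutes after removal, confirming in pilots that controls settle sooner.
2. Time shaking and licking throughout, and compare their timelines in each animal.
3. Claim efficacy only if responding falls without replacement and movement is normal.
4. Read increased shaking plus prolonged licking after removal as a heightened response, even if licking under the clip declines.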